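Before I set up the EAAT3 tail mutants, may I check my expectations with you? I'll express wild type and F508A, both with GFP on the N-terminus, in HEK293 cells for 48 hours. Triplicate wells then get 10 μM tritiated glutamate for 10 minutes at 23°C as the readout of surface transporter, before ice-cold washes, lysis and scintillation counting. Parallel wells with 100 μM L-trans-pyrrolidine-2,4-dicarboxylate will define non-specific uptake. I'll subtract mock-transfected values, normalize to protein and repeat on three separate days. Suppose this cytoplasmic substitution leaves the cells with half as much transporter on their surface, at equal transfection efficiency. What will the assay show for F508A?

F508A should show about half the specific uptake of wild type, after mock subtraction and normalization to protein.

Uptake is the number of surface transporters multiplied by the rate at which each works. Your 10 μM glutamate is below EAAT3's Km, which is roughly tens of micromolar, so a change in either affinity or turnover would show up in the counts. Could the mutation do that? It would have to disturb substrate binding, sodium coupling or the movement of the transport domain. Those are all jobs of the membrane-embedded core, whereas F508 lies out in the flexible cytoplasmic tail, where sorting proteins bind. Replacing one side chain there gives little reason to expect different kinetics, so I'd take each mutant transporter to work at the wild-type rate.

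That leaves the number at the surface. Transporters held inside the cell can't take up glutamate from the medium, so half as many on the plasma membrane should bring in half as much label. Ten minutes at 23°C is a reasonable window for staying near the initial rate, and both constructs carry the same GFP tag. The mock wells remove the cells' own glutamate transport, while the inhibitor wells let you subtract non-specific counts.

Express F508A as a percentage of that day's wild type, and treat the three days as your independent replicates. I'd expect those values to scatter around 50%.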